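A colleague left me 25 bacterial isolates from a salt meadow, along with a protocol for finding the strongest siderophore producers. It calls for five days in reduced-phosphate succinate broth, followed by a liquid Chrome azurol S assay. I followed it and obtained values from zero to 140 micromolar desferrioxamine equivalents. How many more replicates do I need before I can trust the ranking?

A siderophore titer reflects the medium as well as the strain. Changing the carbon source can turn an apparent zero into a leading producer, and either succinate or glucose can be the unfavorable one. More replicates in the same broth would preserve that bias.

Spend your flasks on growing every isolate side by side on succinate and on 20 mM glucose, plus 5 mM benzoate separately if possible. Use thrice-washed inocula and M9-type salts without added iron, sampling at 3, 5, and 9 days.

Reduced phosphate may itself sacrifice over half the yield, so try about 70 mM on several isolates and retain it if titers rise. To control its interference, dilute both supernatant and blank fivefold with water, checking that the blank now responds like water. Match the standards to that diluted medium. Very weak producers may still need low phosphate.

Convert (blank − sample)/blank at 630 nm into equivalents, scale by the dilution, and order the isolates by their top result. Treat small differences as ties, and retry poor growers in another medium.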